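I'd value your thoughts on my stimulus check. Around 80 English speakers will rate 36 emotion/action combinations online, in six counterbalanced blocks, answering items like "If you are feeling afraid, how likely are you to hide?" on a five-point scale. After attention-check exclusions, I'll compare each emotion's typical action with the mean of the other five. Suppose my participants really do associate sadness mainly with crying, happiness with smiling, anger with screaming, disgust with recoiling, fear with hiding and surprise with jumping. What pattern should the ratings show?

The comparison depends on whether an association between an emotion and an action carries over into a rating of one's own likely behaviour. People may link anger with screaming while reporting that they seldom scream, and some may similarly play down crying or hiding. To erase the contrast, however, that reluctance would have to pull the typical action down to the average of all five alternatives. An angry person's screaming would have to seem no more likely than smiling, hiding, jumping, recoiling and crying taken together. General modesty about expression lowers the alternatives too, so the wording may change the size of a gap but is unlikely to remove it.

A second consideration is that actions belong to more than one emotion. Fear can prompt screaming, recoiling or jumping, while surprise can prompt screaming or smiling. These overlaps raise some atypical ratings, but each contributes only a fifth of the comparison mean. For illustration, if hiding scores 4.0 for fear and the alternatives score 3.5, 3.3, 3.0, 2.8 and 1.2, their mean is about 2.8, leaving a clear gap despite several plausible competitors.

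Given the assumed associations, each emotion's typical action should be rated above the mean of its other five. A six-by-six table with matching pairs aligned should show a high diagonal, with scattered intermediate values elsewhere. As rough estimates, typical pairs might average 3.5 to 4.5 and atypical pairs 1.5 to 2.5, a difference readily detected with around 80 participants. Happiness with smiling and sadness with crying will probably show the largest gaps, with smaller ones for fear and surprise and perhaps anger. That pattern would support the stimuli as typical versus atypical pairings on average, without implying that each action is exclusive to one emotion.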